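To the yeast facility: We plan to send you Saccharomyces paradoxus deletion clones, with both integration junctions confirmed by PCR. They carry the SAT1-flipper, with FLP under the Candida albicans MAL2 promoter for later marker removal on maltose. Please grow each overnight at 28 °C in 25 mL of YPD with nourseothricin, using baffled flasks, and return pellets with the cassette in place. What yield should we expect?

Thank you for the request. The usual concern would be falsely resistant colonies without the insertion, but your junction PCR covers that.

Our hesitation is that the culture depends on an enzyme staying idle while its gene remains intact. Suppression is often partial, and what escapes can have a large effect. Mouse fibroblasts whose damage regulator p53 is held down by large T protein can still activate its target genes after severe DNA damage, probably because some p53 gets free.

Here the restraint is glucose, and any FLP made despite it could permanently remove a cell's resistance. Your yield would then fall short, and you might mistake that for a growth defect caused by the deletion.

In S. cerevisiae this promoter does leak, and strains carrying the cassette grow poorly in nourseothricin broth although they grow on selective agar. Ongoing excision is the probable, untested explanation. For S. paradoxus we have only a suspicion, so we cannot quote a yield.

We suggest first comparing a clone in small broth cultures with and without drug, and on selective agar, with flanking PCR to look for the shorter excision product. Meanwhile, we would borrow the S. cerevisiae method: YPD plates with 10 or 75 µg/mL nourseothricin. Please include your untransformed parent so that we can find a dose that stops it. If selective broth lags while the plates grow well, we will make your pellets from scraped patches.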